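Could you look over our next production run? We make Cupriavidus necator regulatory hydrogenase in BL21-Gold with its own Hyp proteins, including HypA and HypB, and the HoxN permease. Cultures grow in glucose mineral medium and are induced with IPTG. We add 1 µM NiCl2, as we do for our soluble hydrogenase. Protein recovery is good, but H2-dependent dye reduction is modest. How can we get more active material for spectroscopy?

Test the nickel supply first, because you may be stopping well short of this enzyme's best dose.

Split one starter into 21 flasks, three each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Induce and harvest them together, note the final densities, and purify each sample identically. Divide the dye reduction rate by the protein assayed, then use the smallest dose that reaches the highest value. Expect poorer growth at 500 µM.

Your recipe suits soluble hydrogenase in M9 autoinduction, where 1 µM is sufficient with or without a transporter and 25–100 µM is useless or harmful. In that system, surplus nickel partially offsets missing HypA and HypB but cannot stand in for a permease. Regulatory hydrogenase made with IPTG, however, can gain activity all the way to 100 µM despite having HoxN.

The difference is unexplained, since enzyme, medium and induction all vary. Experience is mixed between labs and support for 100 µM is slim, so confirm it before committing your spectroscopy batch.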